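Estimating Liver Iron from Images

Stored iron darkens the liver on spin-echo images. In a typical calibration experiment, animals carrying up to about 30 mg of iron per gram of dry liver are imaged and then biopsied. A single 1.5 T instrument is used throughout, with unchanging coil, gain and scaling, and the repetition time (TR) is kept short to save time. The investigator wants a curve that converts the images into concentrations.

Under these conditions, regress the natural logarithm of biopsy iron directly on mean liver intensity, S, giving iron = exp(a + bS). The customary division by muscle intensity pays off only when it removes more variation than the muscle contributes. A steady instrument offers little to remove, so the ratio can be less precise, particularly at short TR. Expect a benefit only near TR 1200 ms, and a slight one. Because the supporting evidence is narrow, compare the residuals of both fits before accepting a muscle reference.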